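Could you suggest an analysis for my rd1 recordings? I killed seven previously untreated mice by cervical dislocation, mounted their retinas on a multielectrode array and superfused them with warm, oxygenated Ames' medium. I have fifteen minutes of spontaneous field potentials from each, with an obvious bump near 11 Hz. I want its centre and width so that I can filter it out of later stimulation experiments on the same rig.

You can estimate both directly from the recordings you have. The rd1 spectrum can mislead when it is recorded under an anaesthetic that alters the retinal circuit. Urethane, in particular, makes the peak slower and much narrower. Your tissue came from untreated mice killed by cervical dislocation, so no anaesthetic reached it, and there is nothing to correct or repeat.

Filter the field potentials at 1-45 Hz, divide them into five-second epochs and discard those with artefacts. Average the power spectra for each channel. Fit log power with an aperiodic background plus Gaussian peaks, allowing a separate peak for any harmonic. The mean of the fundamental gives the centre, and 2.355 times its standard deviation gives the full width at half maximum.

Summarise the channels within each retina, then take medians across animals, since neighbouring electrodes are not independent. Put the stop band at the median centre and widen the median width to cover the spread of centres. Keep the bath temperature and perfusion the same during stimulation, and check on unused epochs that the filter removes the bump.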